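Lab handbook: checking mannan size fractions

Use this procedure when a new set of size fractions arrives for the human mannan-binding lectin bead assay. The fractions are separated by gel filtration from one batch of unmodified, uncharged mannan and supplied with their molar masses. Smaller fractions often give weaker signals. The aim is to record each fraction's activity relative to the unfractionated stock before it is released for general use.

1. Use the standard buffer with 5 mM CaCl₂. This level can unfairly penalize carboxylated mannan, which calls for testing higher calcium, but these fractions carry no carboxylates and one buffer suffices.
2. Dilute the fractions and stock in twofold steps, because saturated readings conceal differences.
3. Include blanks and excess EDTA to establish background and confirm calcium-dependent binding.
4. Record the fraction concentration divided by the stock concentration at equal unsaturated, blank-corrected signal. This gives the relative amount that users will need, with no further adjustment.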